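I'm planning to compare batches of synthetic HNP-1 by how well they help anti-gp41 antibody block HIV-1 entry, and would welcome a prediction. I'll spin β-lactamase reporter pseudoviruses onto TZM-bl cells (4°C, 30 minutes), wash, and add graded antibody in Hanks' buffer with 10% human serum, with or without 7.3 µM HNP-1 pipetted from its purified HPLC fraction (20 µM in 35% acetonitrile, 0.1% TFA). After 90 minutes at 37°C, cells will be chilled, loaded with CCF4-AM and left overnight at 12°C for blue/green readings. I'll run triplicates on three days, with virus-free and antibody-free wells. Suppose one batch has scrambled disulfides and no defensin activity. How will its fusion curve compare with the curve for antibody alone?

The prediction depends on what accompanies the peptide into the well. Reaching 7.3 µM from a 20 µM stock makes the HPLC fraction 36.5% of the final volume, giving about 13% acetonitrile and 0.037% TFA, or roughly 5 mM acid.

Cell assays generally tolerate acetonitrile at around 1% or less. At 13%, roughly 2.4 M, for 90 minutes at 37°C, substantial membrane damage and cell death are expected, and the viral envelope may also suffer. The TFA adds to this, because it is comparable to the entire buffering capacity of the diluted Hanks' solution and serum and will lower the pH appreciably.

Damaged cells also fail to de-esterify and retain CCF4, so both fluorescence channels may collapse and leave erratic ratios. The antibody-only wells receive none of this solvent. Antibody-free wells containing the fraction would show the loss of signal, but it could be mistaken for defensin activity unless the raw green fluorescence is inspected.

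The scrambled batch will therefore not reproduce the antibody-only curve. Its apparent fusion will most likely be very low or unreadable at every antibody concentration, including zero, and active batches will look much the same. Each fraction should be lyophilised, ideally exchanged out of TFA, redissolved as a concentrated aqueous stock and requantified. With final pH, viability and a similarly processed blank fraction checked, an inactive batch should then overlay the antibody-only curve.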